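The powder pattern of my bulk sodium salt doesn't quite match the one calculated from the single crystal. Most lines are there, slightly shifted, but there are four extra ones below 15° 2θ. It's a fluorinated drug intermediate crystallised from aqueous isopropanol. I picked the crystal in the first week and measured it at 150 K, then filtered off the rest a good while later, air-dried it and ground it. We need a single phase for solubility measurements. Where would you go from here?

I suspect a second solid form, most likely a different hydrate. Sodium salts often have several, and yours could have changed during the long stand or on air-drying. The small shifts are expected from comparing 150 K with room temperature, which generally moves lines to lower angle, but thermal expansion alone is unlikely to give four new ones there.

First, do a Pawley or Le Bail fit starting from your crystal's cell. If the extras land on allowed reflections, they may just be weak lines enhanced by preferred orientation, which a spinning capillary will reduce. Get a room-temperature cell too if a crystal survives, as that checks for a phase transition on cooling.

If they remain unindexed, crystallise or slurry a little in the same solvent and scan it from 3 to 40° 2θ while damp under film, then air-dried, then ground. Lines that appear on drying point to solvent loss, so dry more gently at controlled humidity. If they appear on grinding, crush lightly instead. If they are already in the damp solid, the second form grows in the liquor, so look for a different crystal habit and measure its cell. TGA and Karl Fischer titration will help distinguish water from isopropanol.

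Also compare the extras with the free acid's pattern and check purity by HPLC and fluorine NMR. Free acid calls for correcting the base stoichiometry, while degradation calls for a fresh crystallisation with prompt filtration.

To get one phase, stir 100 to 200 mg as a slurry for three to seven days at your measurement temperature, until successive patterns agree. Fix the solvent ratio, because water activity decides which hydrate is stable. If you specifically need the original form, seed a fresh solution and harvest within the week.

Always run a pattern on the damp residue after each solubility measurement, since the equilibrium value belongs to whichever solid is left.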